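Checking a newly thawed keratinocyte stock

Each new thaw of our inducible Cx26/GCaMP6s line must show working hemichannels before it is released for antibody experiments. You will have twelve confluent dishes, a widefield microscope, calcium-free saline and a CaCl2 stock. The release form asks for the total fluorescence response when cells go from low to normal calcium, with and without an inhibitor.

1. Induce for about 24 hours, because uncontrolled channel expression kills cells. Reserve uninduced controls.
2. Supplement the saline to 60 µM Ca2+ and equilibrate for 15 minutes at room temperature. This is the critical step. Going lower to open more channels can make a good stock fail, since 20 µM can eliminate the delayed wave that provides most of the signal.
3. Film 20 seconds of baseline and ten minutes at 2 mM Ca2+, at one frame per second, to capture both phases.
4. Apply about 0.4 µM ionomycin. A clearly higher peak rules out earlier saturation. Discard the dish afterward.
5. Divide the mean rise above baseline by the peak ionomycin rise to make dishes comparable. Integrate over the ten minutes, and compare with uninduced and 100 µM flufenamic acid controls.
6. Look for a spike within 20 seconds and a wave peaking at 2–3 minutes in unblocked dishes. If only the spike appears, verify both calcium solutions before rejecting the stock. The lower limit is not well mapped, so try nearby starting concentrations if necessary.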